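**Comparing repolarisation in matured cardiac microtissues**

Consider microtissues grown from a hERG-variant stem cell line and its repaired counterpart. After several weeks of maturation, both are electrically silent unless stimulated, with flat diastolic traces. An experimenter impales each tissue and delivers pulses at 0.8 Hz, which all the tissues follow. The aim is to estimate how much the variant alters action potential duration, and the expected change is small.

A fixed-rate comparison suits this preparation. Allow duration to settle, average APD90 across at least ten successive beats per tissue, and report the between-line difference and its uncertainty, allowing for batch.

Tissues with automaticity require more care. Their voltage creeps upward between beats, and pacing may obscure a genotype effect, probably by firing them before their take-off potentials separate. Their spontaneous action potentials therefore merit equal attention. Silent tissues with flat diastolic traces lack that creep, and complete capture here rules out selective loss of long responses. The paced estimate can be read at face value.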